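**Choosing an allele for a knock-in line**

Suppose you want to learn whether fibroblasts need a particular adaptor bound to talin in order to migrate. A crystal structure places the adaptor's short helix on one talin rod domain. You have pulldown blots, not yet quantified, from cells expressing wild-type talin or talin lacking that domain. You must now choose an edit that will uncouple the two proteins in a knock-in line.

The domain deletion could produce cells with more of the complex. Talin has many similar rod domains and folds back on itself, so wild-type binding may be a low, masked baseline. Below saturation, recovery roughly follows Σ(accessible fraction/Kd), summed over all sites. A deletion removes one term, but by loosening the fold it may enlarge the others enough to outweigh that loss. Destabilising point mutations carry the same risk.

Begin by locating the domain relative to known autoinhibitory contacts. If it adjoins them, talin is mostly closed and other sites are plausible, favour a gain in binding. Expect loss if the site is unique, and unchanged or reduced binding if talin is already open.

Evidence for such gains is limited, so measure before editing. Compare variants over at least three experiments, normalised to captured bait, with a tag-only control. If binding persists or rises, test separate rod fragments for additional sites.

The better allele usually lies in the adaptor. Replace its motif's most buried hydrophobic residues with alanine, which should disable binding at every site, and confirm the loss by pulldown.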